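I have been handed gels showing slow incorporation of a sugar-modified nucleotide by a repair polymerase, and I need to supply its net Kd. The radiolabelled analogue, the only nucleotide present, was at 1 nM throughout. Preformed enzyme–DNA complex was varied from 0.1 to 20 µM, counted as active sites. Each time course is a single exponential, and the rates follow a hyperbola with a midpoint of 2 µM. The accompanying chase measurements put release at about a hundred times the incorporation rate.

Can I call that midpoint an affinity? Fast release lets binding equilibrate before chemistry, but that alone would not satisfy me if these rates came from raising the nucleotide toward millimolar levels. In that design, rates can keep climbing after the active site fills, possibly because a second nucleotide binds weakly and speeds the reaction. The curve can look perfectly hyperbolic while its midpoint sits several times above the net Kd. The evidence for this is narrow, but I would want a separate binding titration.

Here, though, the varied component is the enzyme–DNA complex. Nucleotide stays at 1 nM, and complexes outnumber it at least a hundredfold in every tube. A weak second nucleotide site would be essentially empty across the whole series, so it cannot shape this curve. I have no reason to build a fluorescent enzyme or order terminated primers.

I will fit kobs = kmax[ED]/(Kd + [ED]), where [ED] is the active complex concentration, taking free complex as equal to total. I will report a net Kd of 2 µM with its confidence interval.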